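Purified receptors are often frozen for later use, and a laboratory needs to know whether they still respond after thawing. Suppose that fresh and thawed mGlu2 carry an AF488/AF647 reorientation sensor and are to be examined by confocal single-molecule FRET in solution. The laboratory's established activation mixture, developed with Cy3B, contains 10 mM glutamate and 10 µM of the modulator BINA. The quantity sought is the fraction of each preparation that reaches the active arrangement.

The customary choice is to reuse the mixture because the pharmacology has not changed. This overlooks the fluorescent background that BINA produces at 488 nm. A 10 µM ligand outnumbers a 50 pM receptor 200,000-fold, so even feeble emission can conceal bursts. The remedy is to use 1 µM BINA, which keeps bursts recognizable and, together with saturating glutamate, still supports full reorientation.

Begin by diluting each preparation to 30 to 100 pM in buffered saline at pH 7.4 with 0.005% LMNG, 0.0005% CHS and 0.005% GDN. Add glutamate to 10 mM and BINA to 1 µM. Drawing BINA from a stock diluted tenfold preserves the original solvent fraction.

Next, examine protein-free solutions with and without ligand at the working laser power. Their count rates must lie well under the burst-search threshold, which is approximately the reciprocal of the longest permitted gap between photons. A gap of 0.16 ms gives about 6 kHz.

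After acquisition, treat every channel and ligand condition separately:

corrected counts = raw counts − background rate × burst duration

Background left in the donor channel depresses apparent FRET and inflates stoichiometry. The correction applies only to bursts that were detected, which is why the dose must be reduced first.

Verify saturation by measuring active fractions at 1 and 10 µM with a green-excited reorientation sensor. Domain closure is an unsuitable test, because glutamate closes most domains unaided and BINA adds no significant closure.

Report fresh and thawed samples as state populations, with the dose stated, and use populations for any comparison with Cy3B data.

The 1 µM dose is not a proven optimum. The background is known from a qualitative observation on one setup, and its magnitude, spectrum and physical source are unreported, so local blanks matter. Saturation needs retesting with any new detergent, agonist or variant.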